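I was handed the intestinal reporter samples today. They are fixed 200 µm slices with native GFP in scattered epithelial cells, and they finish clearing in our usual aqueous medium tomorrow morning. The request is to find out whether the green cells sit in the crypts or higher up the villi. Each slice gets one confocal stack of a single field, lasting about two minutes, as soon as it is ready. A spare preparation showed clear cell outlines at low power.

My default is ordinary medium and a gentle laser, which can fall short when imaging lasts days or involves repeated passes. GFP then bleaches and fades, making later fields look less populated. That is when I would put 1% (w/w) EDTP, or Quadrol, in the medium, gel and bath. These slices each get one two-minute stack straight after clearing, however, so there is no long wait or series of passes to distort the answer. I will mount them as usual, set the gain below saturation, and score cell positions.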